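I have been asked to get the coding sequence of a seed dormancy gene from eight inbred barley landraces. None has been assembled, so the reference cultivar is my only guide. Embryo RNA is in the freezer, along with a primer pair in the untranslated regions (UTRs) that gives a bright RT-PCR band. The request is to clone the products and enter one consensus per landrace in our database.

What would that consensus represent? Inbreeding removes heterozygosity, but a landrace could still have two first exons splicing onto the same downstream exons. If their 5′ UTRs differ, my primer could make the scarcer transcript the commonest clone. The band would still be bright, and a repeat PCR would agree.

So I need a second forward primer now, for all eight landraces. I'll search the reference for extra exon copies, going many kilobases upstream, then place one primer near the start codon and a non-overlapping one farther up the UTR. Each gets its own reaction with the same 3′ UTR primer.

I'll clone every product size, sequence about twelve clones per reaction, and keep separate tallies by coding and UTR sequence together. Any singleton gets looked up in the other primer's set.

If both sets support one sequence and only splice variants recur beside it, I'll enter it, knowing a divergent copy could escape both. Otherwise I'll sequence the genomic locus and its upstream region, assign each transcript to a copy or allele, and enter every confirmed form.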